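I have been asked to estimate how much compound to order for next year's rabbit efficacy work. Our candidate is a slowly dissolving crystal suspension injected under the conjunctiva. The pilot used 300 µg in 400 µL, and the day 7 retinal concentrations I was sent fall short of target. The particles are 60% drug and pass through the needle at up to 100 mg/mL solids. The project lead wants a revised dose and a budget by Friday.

Scaling up the dose could lock in a wasteful injection. That broad bleb covers more sclera, but may also lose more drug to conjunctival blood vessels and lymphatics. Concentrating the same dose could raise retinal levels severalfold. Minimum volume is dose divided by the product of drug fraction and maximum solids concentration: 0.3 mg/(0.6 × 100 mg/mL) = 5 µL. The evidence is thin and the mechanism untested, so I'll compare day 7 levels after 5 and 400 µL, changing only the saline and assaying needle output. The order should wait for that answer.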